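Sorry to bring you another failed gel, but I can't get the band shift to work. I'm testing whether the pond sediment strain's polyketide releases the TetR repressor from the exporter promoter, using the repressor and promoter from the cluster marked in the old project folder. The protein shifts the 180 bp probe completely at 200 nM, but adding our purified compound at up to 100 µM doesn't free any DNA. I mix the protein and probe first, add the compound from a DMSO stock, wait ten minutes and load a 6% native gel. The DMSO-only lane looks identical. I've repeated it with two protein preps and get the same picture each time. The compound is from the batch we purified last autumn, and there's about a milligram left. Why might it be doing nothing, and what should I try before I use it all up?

My best bet is that your compound isn't this repressor's ligand, particularly if the old folder is the only link between cluster and product. You have plenty for testing, since a 20 µL reaction at 100 µM uses just 1 µg of a 500 Da compound.

- The pairing may be wrong. Check that the folder refers to this strain, that the genes fit your polyketide, and whether a knockout or heterologous expression supports the assignment. Even in the right cluster, the ligand could be an intermediate.
- The compound may have degraded or precipitated. Compare it with last autumn's data by LC-MS, and check that it stays dissolved in binding buffer.
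- Excess protein may mask release. Titrate down to a 50 to 70% shift, and preincubate with compound for 20 to 30 minutes before adding probe.
- The shift may be nonspecific. It should survive poly(dI-dC) but disappear with a 100-fold excess of unlabelled probe. If you stain for DNA, check that an unrelated fragment doesn't shift.

Start with the folder and LC-MS, then run one gel at lower protein with fresh compound stock, crude producer extract, a medium extract and DMSO alone. Release by producer extract alone points to another ligand, which you can follow by fractionation. If nothing releases it, confirm the cluster by disrupting its PKS before running more gels.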